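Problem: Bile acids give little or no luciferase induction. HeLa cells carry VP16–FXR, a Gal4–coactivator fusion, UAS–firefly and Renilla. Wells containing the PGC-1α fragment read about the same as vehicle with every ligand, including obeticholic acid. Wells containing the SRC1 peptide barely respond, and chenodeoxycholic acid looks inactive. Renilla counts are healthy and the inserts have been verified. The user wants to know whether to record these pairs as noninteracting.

The usual first move is to raise the ligand concentration or add a bile acid transporter. Neither replaces RXR, which should be checked first. These unconjugated ligands can work without an added transporter, whereas FXR can need extra RXR to recruit coactivators, even when Gal4 does the DNA binding. Coupling between dimerization and coactivator binding is a plausible but unproven reason.

Remedy: Repeat the transfection with and without RXRα that carries neither fusion domain. In 96-well format, use 50 ng firefly reporter, 5 ng of each hybrid, about 5 ng RXRα and 1 ng Renilla, omitting the last if the Gal4 vector encodes it. Vary RXR while holding total DNA steady. Apply vehicle, a strong agonist or a weak agonist at 24 hours, and read at 48 hours. Express firefly/Renilla relative to each mix's own vehicle wells.

If induction appears, the earlier negatives were misleading. Standardize on the lowest dependable RXR dose, and verify FXR dependence using empty VP16 plus RXR. The requirement is documented only narrowly, so retest it after changing cells or constructs.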